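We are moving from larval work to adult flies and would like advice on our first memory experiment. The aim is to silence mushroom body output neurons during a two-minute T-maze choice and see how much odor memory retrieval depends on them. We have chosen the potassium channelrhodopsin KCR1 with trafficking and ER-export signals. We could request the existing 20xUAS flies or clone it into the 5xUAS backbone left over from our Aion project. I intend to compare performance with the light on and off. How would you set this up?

Request the validated 20xUAS flies, and establish that they behave normally in darkness before interpreting any light effect.

1. Match expression to the protein. Your 5xUAS backbone suits Aion with these signals, because that level can silence while 20xUAS can disturb unlit behavior. KCR1 can silence at 20xUAS with unlit memory intact, and it is untested at 5xUAS. Its inhibition is sometimes incomplete already, so recloning could cost you the effect.

2. Leave the construct as it is. The signals improve localization without reliably increasing potency, and mammalian soma-targeting motifs cannot be counted on in flies.

3. Train and test retinal-fed flies carrying both driver and opsin without activating light. Run driver-only and effector-only flies in parallel, checking memory, odor avoidance, and walking. Your on-versus-off comparison cannot replace this step. Flies that are already impaired may still get significantly worse under light, and you would underestimate the neurons' role. Also check that the expected offspring emerge, because broad, strong KCR1 expression can kill some during development even in darkness.

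4. If the unlit flies are abnormal, look for light reaching the incubator, training tubes, or maze. Remove it and repeat. Reduce expression if the deficit survives that test, treating any weaker line as unvalidated.

5. Once the baseline passes, measure retrieval in darkness, under green light, and after the light has ended, using matched groups. Illuminate the genetic controls too. Do not carry over Aion's opening and closing pulses, because KCR1 needs light during the choice. Run GtACR1 under the same driver as a benchmark, with its own dark controls.

6. Settle on the lowest tested expression that leaves dark behavior normal, inhibits adequately, and allows recovery. If inhibition is weak, check retinal and illumination before adding UAS copies. Compare any new version at the same landing site, and repeat the dark controls.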